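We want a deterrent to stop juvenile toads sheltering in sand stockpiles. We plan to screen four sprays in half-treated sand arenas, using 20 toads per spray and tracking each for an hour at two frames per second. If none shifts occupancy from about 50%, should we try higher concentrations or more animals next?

Both options keep the same cutoff, and anything that develops after a cutoff gets recorded as failure. Yeast microscopists meet this with a dye that travels to the cell's digestive compartment. For unknown reasons it travels slowly as cultures stop growing, so the customary wait leaves it still in transit.

Your toads may likewise not have reached their eventual resting places, and you could discard a useful deterrent. With pesticides on sand, an evenly divided first hour can precede clear avoidance over a day. I would suspect the same of your sprays.

Try a longer test first, since neither extra animals nor a tighter confidence interval can speak for unobserved hours. Keep the concentrations and record for about 24 hours, with infrared at night. Length matters far more than frame rate, so score every 15 minutes. Plot cumulative occupancy and keep going if it hasn't levelled off.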